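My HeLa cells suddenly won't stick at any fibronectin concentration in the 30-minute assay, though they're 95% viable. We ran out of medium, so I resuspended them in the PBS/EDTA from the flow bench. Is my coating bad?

Your coating is probably fine, and the PBS/EDTA is almost certainly the problem. Integrins need divalent cations to bind fibronectin, and EDTA chelates them, so perfectly viable cells won't attach at any coating concentration.

1. Harvest fresh cells if you can. If yours have only been in the buffer briefly, spin them at 200 to 300 g for five minutes and wash twice to remove the EDTA.
2. Resuspend in serum-free DMEM with 0.1 to 0.5% BSA. If you still have no medium, use HBSS or HEPES-buffered saline containing about 1 mM each of calcium and magnesium, plus glucose. Plain PBS won't do, because it lacks those cations.
3. Let the cells recover for 15 to 30 minutes at 37°C, then repeat the assay in fresh coated wells. Use calcium and magnesium in the washes too, or you may remove cells that have attached.

To confirm the cause on the same plate, compare cells with and without 5 mM EDTA on 10 µg/mL fibronectin, alongside a BSA-only well. You should see good attachment within 30 minutes only on fibronectin without EDTA.

If they still won't stick, check that they weren't over-trypsinised, then coat with a fresh fibronectin aliquot for an hour at 37°C. Flow buffers often contain azide as well, so if yours does, definitely start with fresh cells.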